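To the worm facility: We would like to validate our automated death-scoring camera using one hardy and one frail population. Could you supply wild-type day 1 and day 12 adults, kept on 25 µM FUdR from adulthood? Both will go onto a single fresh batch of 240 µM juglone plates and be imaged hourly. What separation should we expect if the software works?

Reply: Juglone losing strength between batches is the usual concern, but your groups will share freshly poured plates.

We are less comfortable with using the ends of an age range as known standards. Their order is predictable if the trait moves steadily in one direction. When it rises and then falls, either end may be higher. Survival in a chemical also reflects how much gets in, so the more vigorous animal need not last longer.

Your supposedly hardy group may well die first. Acute juglone resistance can be lowest on day 1, highest around day 3, and still above the starting level on day 12. You could end up retuning software that was calling deaths correctly. Greater uptake by fast-feeding young adults is an untested possibility. Defenses may really improve as well, since resistance to severe peroxide can climb until about day 10, and that rise survives impaired feeding.

Day 1 is therefore an unsafe hardy standard. The reversal comes from one laboratory, and others differ over what follows day 1, so check it before fixing your pass criteria. We suggest staggered cohorts reaching days 1, 3, 5, 8 and 12 on the same morning, with hours since the final molt recorded. Score three biological replicates of twenty worms per age by hand, hourly. Put siblings on 2–4 mM paraquat and at 37°C to see whether any reversal is peculiar to juglone. Then test the camera on the two ages that your manual counts separate best.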